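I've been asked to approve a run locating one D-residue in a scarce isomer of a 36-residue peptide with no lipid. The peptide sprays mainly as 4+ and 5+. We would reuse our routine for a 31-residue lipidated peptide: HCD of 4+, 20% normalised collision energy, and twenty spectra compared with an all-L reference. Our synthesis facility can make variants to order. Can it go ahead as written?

I'd be carrying a setting over to a new molecule with no evidence that it still separates the things being compared. Where nobody understands why a setting works, its range can't be reasoned out, and handsome spectra can conceal a complete loss of discrimination.

In the lipidated peptide, 4+ reveals central D-residues while 3+, despite fragmenting well, does not. The cause is unknown, so I can't assume that four charges are enough here, where 4+ is the lower state. I suspect it could give an uninformative profile and waste the isomer. Equally, 5+ is only a starting guess.

Before approving, I'll order an epimer with a known central D-residue and compare it with all-L at both charges, twenty spectra apiece. I'll normalise to total matched fragment intensity and examine the doubly charged y ions first. A suitable precursor should show a significant gain near the known site, about one or two bonds C-terminal if the pattern transfers. The unknown gets whichever charge passes, and waits if neither does. Even then, I won't count on seeing sites near the ends.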